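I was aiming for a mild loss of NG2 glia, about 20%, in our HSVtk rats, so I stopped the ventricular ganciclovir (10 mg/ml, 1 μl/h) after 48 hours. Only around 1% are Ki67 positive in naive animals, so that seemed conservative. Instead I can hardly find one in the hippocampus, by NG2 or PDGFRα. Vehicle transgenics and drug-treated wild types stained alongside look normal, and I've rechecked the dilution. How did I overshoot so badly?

Most likely, the killing amplified itself. Ki67 tells you how many cells are cycling at one moment in an undisturbed brain, but NG2 glia respond to the loss of a neighbour by dividing. Each death therefore recruits more cells into S phase while ganciclovir is present, so 1% was never a ceiling. At your dose, 240 μg a day right beside the hippocampus, this can remove most of them in one day and virtually all in two. The speed is not consistent between labs, so check it in your line as in step 3.

Two other things could contribute. Exposure probably outlasted the infusion, because phosphorylated ganciclovir is trapped inside cells and damaged cells can die days later. High exposure may also injure even nondividing TK cells through mitochondrial toxicity, although loss within 48 hours does not require that explanation. Your controls and two markers make a staining failure or general drug toxicity unlikely.

For the next attempt, I would do the following:

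1. Lower the concentration and shorten the infusion, trying 0.1, 0.3 and 1 mg/ml for 24 hours in two or three rats each, and extending to 48 if needed. These are starting guesses, and the response may be steep. A lower dose alone may only delay the collapse, as even 0.5 mg/ml can remove nearly all the cells within a week.
2. Collect at the end of infusion and about three and seven days later, starting with the middle dose, to catch both delayed loss and repopulation.
3. Stain for Ki67 with PDGFRα at 12 and 24 hours, while survivors remain, or give EdU or BrdU during infusion. A sharp rise in cycling survivors supports recruitment, whereas extensive loss without it suggests direct toxicity.
4. Stop delivery by removing or disconnecting the pump, and allow for catheter dead volume when timing the start.

First, though, look at your existing sections farther from the ventricle and on the uninfused side. The edge of the depleted zone may show both proliferating survivors and the partial loss you wanted. Check hippocampal neurons too, since ablation this extensive can cause inflammation and substantial neuronal loss.

A stable 20% loss will be difficult because survivors refill the gaps, and it can be hidden by variation between rats. If titration proves all or nothing, try a single short pulse, or use the depletion gradient or a timed point during repopulation.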